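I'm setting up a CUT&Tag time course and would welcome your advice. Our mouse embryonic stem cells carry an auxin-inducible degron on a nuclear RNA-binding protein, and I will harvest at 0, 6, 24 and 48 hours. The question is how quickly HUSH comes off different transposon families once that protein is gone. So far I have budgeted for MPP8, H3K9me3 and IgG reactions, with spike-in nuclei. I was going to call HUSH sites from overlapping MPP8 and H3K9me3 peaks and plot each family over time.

Budget for TASOR at every time point. CUT&Tag reports where the antibody's target sits, whichever complex brought it there. MPP8 binds independently of HUSH, especially at TRIM28-bound LTR elements, so your IAPEz curve could stay level or rise while HUSH is disappearing. Neither replicates nor spike-in nuclei would reveal this.

1. Tag endogenous TASOR in the degron line, as its antibodies are unreliable. Run TASOR and MPP8 from each harvest, and add TRIM28 reactions.

2. Label the time-zero peaks as TASOR plus MPP8 or as MPP8 only. Abandon the H3K9me3 definition. In these cells it would miss over half of the TASOR sites and admit many sites without TASOR.

3. Break those sets down by TRIM28 occupancy, H3K9me3 and repeat family. Never merge the LINE-1 and LTR curves, which may move in opposite directions.

4. For each subunit and class, plot log2(signal at time t/signal at time zero) after normalization. Take the timing of HUSH departure from TASOR. Describe a descending TASOR curve with an ascending MPP8 curve as loss of the complex accompanied by more independent MPP8 binding.

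5. Plot the MPP8-only sites as an internal control. A matching rise at those bound by TRIM28 points to a process outside HUSH.

6. Immunoblot the subunits and test their association by co-immunoprecipitation. If both are preserved, a chromatin-targeting defect is the likely explanation. Blot for LINE-1 ORF1 protein to see whether silencing fails.

If you can afford only MPP8, present its kinetics and state that HUSH occupancy at TRIM28-bound sites is unresolved. No general correction factor exists. It is also only a hypothesis that MPP8 released from HUSH moves to TRIM28 complexes, so avoid claiming a transfer from mirrored curves. In classes that lack TRIM28 and where both subunits move together, MPP8 will serve for follow-up experiments.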